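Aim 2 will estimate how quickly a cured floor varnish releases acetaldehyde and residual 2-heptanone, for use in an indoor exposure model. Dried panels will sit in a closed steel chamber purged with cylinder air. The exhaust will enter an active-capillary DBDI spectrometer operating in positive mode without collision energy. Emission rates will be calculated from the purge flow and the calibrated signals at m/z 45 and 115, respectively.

Rates will be calculated only from humidified measurements. In dry gas, an m/z 29 ion, probably N₂H⁺, can outweigh NO⁺ chemistry and protonate heptanone, releasing roughly 350 kJ/mol. The resulting fragmentation nearly erases 115 and produces 45, so heptanone would be counted as acetaldehyde.

Air bubbled through pure water will be added after the chamber as a constant three quarters of the inlet flow, with at least eight minutes' equilibration before calibration or sampling. As supporting evidence is limited, heptanone alone will be run to measure any remaining contribution at 45.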